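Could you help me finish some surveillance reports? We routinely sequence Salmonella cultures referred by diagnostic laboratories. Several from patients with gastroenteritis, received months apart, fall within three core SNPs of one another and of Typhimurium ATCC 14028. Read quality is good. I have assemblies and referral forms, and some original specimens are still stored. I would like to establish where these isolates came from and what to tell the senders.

The usual first move is to resequence and, if the match holds, declare contamination. That only confirms what is in the tube. This lineage lives both in laboratory stocks and outside them, often without core differences, so a mix-up, a laboratory-acquired infection and a community infection all remain possible.

Start with handling histories. Find out which controls each laboratory, including yours, really used on the relevant dates. Contamination is improbable where the strain is absent and more credible after side-by-side manual work.

Then examine whole assemblies, leaving out contaminant DNA and sequencing controls. Engineered transposons signal laboratory origin, whereas natural plasmids or prophages gained since the reference suggest time elsewhere. Expect most genomes to be uninformative.

Confirm the provenance of other cluster members, looking for recovery by laboratories without this control. Interview patients about food, animals, laboratory work, practical classes, household contacts and biological waste transport. Reculture stored specimens or, better, have new ones tested independently.

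Tell senders that the lineage occurs in both stocks and real infections, and that sources are unresolved. Retain the patients as provisional cases, without linking them on similarity alone.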